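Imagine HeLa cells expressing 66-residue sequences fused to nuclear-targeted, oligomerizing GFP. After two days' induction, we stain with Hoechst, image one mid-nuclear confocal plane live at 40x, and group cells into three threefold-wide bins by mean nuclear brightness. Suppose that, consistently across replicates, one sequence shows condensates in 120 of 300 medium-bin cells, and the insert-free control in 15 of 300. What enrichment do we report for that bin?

The counts give 40% positive cells for the sequence and 5% for the control, so the question is whether any step could manufacture that gap.

The confocal slice assigns concentration as well as revealing condensates, and could misrepresent a whole nucleus. However, diffuse GFP mixes rapidly, a central plane samples it reasonably, and the bins are threefold wide. Brightness errors of roughly 10 to 30% would move only cells near bin edges, far too little to explain the difference. Condensates outside the plane can be missed in both groups.

The oligomerizing GFP adds valency as well as fluorescence, which encourages condensation. The control carries the same scaffold and nuclear targeting and undergoes the same induction, so its 5% already measures their effect without an insert.

Hoechst binds DNA and, with prolonged violet illumination, can stress cells or photoconvert to a green emitter. A single live image gives little opportunity for either, and the control shares the treatment. There is also no fixative to create or dissolve puncta.

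The enrichment to report for the medium bin is eightfold over the insert-free control, in the fraction of cells with detectable condensates: 40% (120/300) versus 5% (15/300).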